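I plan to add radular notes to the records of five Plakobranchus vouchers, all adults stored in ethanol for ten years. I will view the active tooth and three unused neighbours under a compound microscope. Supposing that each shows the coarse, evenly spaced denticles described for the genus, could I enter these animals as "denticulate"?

Long storage might worry some people, but chitinous teeth keep well in ethanol.

You are letting a handful of adjacent parts speak for a whole row. That becomes risky when a feature is patchy or near the limit of resolution, because overlooking it is easily mistaken for absence. In Elysia, for unknown reasons, fine denticles can occur on an old descending tooth while the active tooth is smooth, so an entry of "smooth" calls for electron microscopy of both limbs.

Your denticles, though, would be the large, regular ones of Plakobranchus, for which a full survey matters less. Your microscope can resolve them, and your entry would rest on having seen them. Clear denticles on even one tooth establish that the animal produces them.

So yes, enter "denticulate". Note which teeth you viewed, add a representative photograph with a scale bar, and proceed with the light microscope as planned.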